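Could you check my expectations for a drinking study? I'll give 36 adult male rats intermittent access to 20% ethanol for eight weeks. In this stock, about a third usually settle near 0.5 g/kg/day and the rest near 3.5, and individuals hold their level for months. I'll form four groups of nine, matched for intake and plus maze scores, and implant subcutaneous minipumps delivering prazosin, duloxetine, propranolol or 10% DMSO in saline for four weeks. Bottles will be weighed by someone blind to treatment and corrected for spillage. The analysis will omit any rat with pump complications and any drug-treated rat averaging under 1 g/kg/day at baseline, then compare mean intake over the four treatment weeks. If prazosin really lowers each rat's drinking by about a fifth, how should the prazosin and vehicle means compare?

Matching should initially give each group about three low drinkers and six high drinkers, for a mean of (3 × 0.5 + 6 × 3.5)/9 = 2.5 g/kg/day. A reduction of one fifth would bring the prazosin group to 2.0. The question is whether that balance survives the exclusions.

Pump complications could disturb it. Losing one rat would move a group's baseline mean by roughly 0.1 to 0.25 g/kg/day, but unless complications depend on treatment, this adds noise without a consistent direction.

The baseline cutoff is different because it applies only to drug-treated rats. The prazosin group loses its three low drinkers while the vehicle group keeps its own, and since individuals hold their level for months, the imbalance persists throughout treatment. The retained prazosin rats start at 3.5 and fall to 2.8, while the vehicle mean stays at 2.5. Selection therefore adds 40% to the prazosin baseline, more than enough to outweigh a 20% reduction. Blind weighing and spillage correction cannot remove this.

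The prazosin mean should thus come out about 12% higher than vehicle, roughly 2.8 versus 2.5 g/kg/day, even though the drug lowers every rat's drinking. With these group sizes it would probably be read as no effect. The cutoff should be applied to all groups, ideally before matching, giving about 2.8 versus 3.5. Alternatively, retaining low drinkers everywhere gives about 2.0 versus 2.5. Either recovers the true reduction, and including baseline intake as a covariate will improve precision.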